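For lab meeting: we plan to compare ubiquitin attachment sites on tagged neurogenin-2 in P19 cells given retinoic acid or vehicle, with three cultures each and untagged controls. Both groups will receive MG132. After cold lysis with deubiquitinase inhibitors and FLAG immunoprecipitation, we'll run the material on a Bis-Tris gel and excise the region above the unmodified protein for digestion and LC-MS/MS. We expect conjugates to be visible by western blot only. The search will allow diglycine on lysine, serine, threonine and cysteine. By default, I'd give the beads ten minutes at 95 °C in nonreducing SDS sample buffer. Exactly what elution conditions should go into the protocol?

Your default assumes that omitting reductant is enough to preserve every linkage in the search. Lysine isopeptides tolerate boiling, but serine and threonine esters, and especially cysteine thioesters, become more labile with heat and alkalinity. The usual LDS buffer for Bis-Tris gels is around pH 8.5, despite the near-neutral gel. Ten minutes at 95 °C could selectively remove these linkages, and protein that loses its ubiquitin would run below your excised region. With conjugates detectable only by western blot, even partial loss could erase sites. Treating both groups alike would not recover them.

Gentler elution could itself lose conjugates if it left them on the beads or allowed deubiquitinases to act. However, 2% SDS should disrupt FLAG binding without boiling, and SDS plus an alkylator should suppress enzymes remaining after inhibitor-treated lysis. Blocking free thiols also limits thioester exchange. Some antibody may enter the excised region, but lower heat should not worsen that, whereas peptide elution risks poor recovery of scarce, sticky conjugates. Unmodified protein running high through incomplete denaturation would not acquire diglycine, so it would not create sites.

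Boiling therefore poses an avoidable risk of biasing the map towards lysine. The exact time and temperature are my judgement from the chemistry, but I would write the protocol as follows.

Elute the drained beads in two bead volumes of 50 mM Bis-Tris at pH 6.5, 2% SDS, 10% glycerol, 10 mM freshly added N-ethylmaleimide and a trace of bromophenol blue, with no reductant. Shake for 15 minutes at 37 °C, separate the eluate from the beads and load promptly, without further heating or running-buffer antioxidant.

For that protection to carry through, omit the usual DTT step from the in-gel digestion and keep the digest short and near pH 7. Also allow N-ethylmaleimide adducts on cysteine as a variable modification in the search.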